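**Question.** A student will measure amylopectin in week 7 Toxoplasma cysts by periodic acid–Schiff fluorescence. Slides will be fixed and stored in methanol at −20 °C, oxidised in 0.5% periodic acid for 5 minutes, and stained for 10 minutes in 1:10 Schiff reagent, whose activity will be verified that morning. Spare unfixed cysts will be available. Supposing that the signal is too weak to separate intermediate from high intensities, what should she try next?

**Model answer.** Exhausted Schiff reagent is the obvious suspect, but the same-day activity check excludes it.

Further upstream lies a step whose justification belongs to a different target. A protective treatment is useful when the material has the weakness it guards against. Transferred to material without that weakness, it may bring no benefit and still affect the readout, yet it escapes troubleshooting because it looks like a precaution.

Here that step is alcohol storage, intended to stop soluble glycogen from escaping into water. Amylopectin forms insoluble granules, so the argument scarcely applies. This alone doesn't predict harm, but methanol-fixed, methanol-stored cysts are known to fluoresce less, even though trends across infection remain. The observation is qualitative and unexplained. The student could wrongly decide that her cysts hold little amylopectin, or use them up adjusting a sound stain.

She should next change the preservation, because paraformaldehyde followed by buffer gives stronger fluorescence. She should deposit the spare cysts, fix them for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), and repeat the stain unchanged, at an exposure that doesn't saturate the brightest. The new intensities must not be pooled with the methanol ones. Nor should the newly fixed slides go into methanol to wait, since that combination is untested. They belong in PBS at 4 °C until staining.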